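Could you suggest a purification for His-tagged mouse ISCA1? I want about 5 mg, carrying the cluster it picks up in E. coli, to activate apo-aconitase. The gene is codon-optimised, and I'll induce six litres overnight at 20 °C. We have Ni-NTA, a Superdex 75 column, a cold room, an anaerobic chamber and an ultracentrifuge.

Rare codons would be most people's concern with a mouse gene, but yours is optimised. The harder matter is that your protein belongs to a class with a standard protective treatment. Such treatments tend to be applied untested, although an individual member may fare worse with them than without.

For iron–sulfur proteins that treatment is excluding oxygen. It suits mouse ISCA2, but tagged ISCA1 can precipitate during anaerobic purification, for no known reason, so the chamber could cost you all six litres. In air it can retain close to one transferable [2Fe–2S] cluster per dimer. Experience elsewhere is mixed, so first take half of a small pellet through each atmosphere.

Working cold, sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes, treat with DNase I and 10 mM MgCl₂, and clarify again. Bind to Ni-NTA and elute with 200 mM imidazole.

Overlay the UV-visible spectra before counting milligrams, because an oxygen-altered protein can still be loaded. Default to the chamber if they disagree, and pick the higher recovery of soluble, loaded protein if they agree. Should air alone succeed, verify the cluster type independently by whole-cell Mössbauer spectroscopy. However you purify, activate the aconitase anaerobically, with DTT and at least four irons per acceptor.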